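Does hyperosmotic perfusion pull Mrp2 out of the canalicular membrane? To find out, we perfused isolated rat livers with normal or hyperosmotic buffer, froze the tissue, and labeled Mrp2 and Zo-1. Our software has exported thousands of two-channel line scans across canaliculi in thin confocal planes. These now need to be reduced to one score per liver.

Score Mrp2 at the two junction peaks relative to nearby cytoplasm, and discard the middle of each scan. The reason follows from how fluorescence arises.

Membrane signal is roughly transporter density multiplied by the membrane area within the focal volume. Brightness tracks density only when that area is reasonably steady. Midway across a canaliculus, the area should be large among microvilli and almost zero in open lumen. Any score containing the middle, including the fraction inside the canaliculus, then mixes geometry with retrieval. Matched Zo-1 peaks, however, locate membrane in the plane.

Accordingly, accept scans with two distinct Zo-1 peaks differing by no more than 15% in height. On both sides, total Mrp2 over 0.5 µm centered on the peak (M), the adjoining outer 0.5 µm (N), and 1 µm farther into the cytoplasm (F). Internalization shifts signal from the first zone toward the others, reducing **M/(N + F)**. Average this for each liver.

The optical model is plausible but unproven, so check that control livers agree and that an established retrieval stimulus reduces the score.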